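Anyone measuring metal in peptide aggregates by X-ray scattering would expect a matched salt solution to cancel the unbound metal. Yet the calculated ions per peptide can remain far too high, probably because the aggregates collect salt of their own. Whenever a sample holds an extra pool of the measured substance, a reference made from its surroundings leaves that pool in the answer.

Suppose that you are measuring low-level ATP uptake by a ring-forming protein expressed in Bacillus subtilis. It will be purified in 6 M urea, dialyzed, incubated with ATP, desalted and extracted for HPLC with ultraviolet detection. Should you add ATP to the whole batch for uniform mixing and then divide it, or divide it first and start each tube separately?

An HPLC peak also merges pools with different histories. The rings stand in for the aggregates, and any nucleotide they bring for the hidden salt. An ATP-only blank would leave it uncorrected, overstating uptake. Scattering needs a model to divide its pools, but yours can be separated by experiment, provided that some protein stays untreated.

Divide first. Protein from E. coli can contain ATP and ADP even after 6 M urea and prolonged dialysis, probably carried from the cells. The evidence is thin, and whether your preparation does so must be checked.

1. Reserve replicate portions that will never receive ATP.
2. Incubate and desalt them beside the treated portions, ATP alone and buffer alone.
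3. Measure recovered protein and extract everything identically.
4. Subtract buffer from the untreated values and ATP alone from the treated values, then convert to nucleotide per monomer.
5. Report both occupancies, and take their difference as net uptake.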